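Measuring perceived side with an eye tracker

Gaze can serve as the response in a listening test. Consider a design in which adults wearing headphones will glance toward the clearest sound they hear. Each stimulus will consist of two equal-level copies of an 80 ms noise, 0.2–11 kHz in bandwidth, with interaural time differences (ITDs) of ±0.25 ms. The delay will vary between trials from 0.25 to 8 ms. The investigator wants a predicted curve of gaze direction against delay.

A curve drawn from the level difference in one low-frequency band swings repeatedly between sides as delay grows. Perception follows a simpler course: the lag is reported at 0.25 ms, and the lead predominates from about 0.5 to 8 ms.

The calculation should therefore cover all frequencies f. A delay D and ITD magnitude T produce gains of 2|cos(πf(D+T))| in the ear on the leading side and 2|cos(πf(D−T))| in its partner. When D equals T, the latter is maximal everywhere, which probably explains the lag reports.

At greater delays, level differences alternate and raw ITDs from the overlap center near zero. The bias emerges when rising envelopes count more, as they likely do for listeners. Filter the summed ear signals into 64 gammatone bands (0.2–1.5 kHz), and divide interaural Hilbert phase differences by 2πf. Standardize every envelope derivative over the overlap to obtain z. Weight the ITDs by the left-ear value of 1/(1+exp(−z)) times the right-ear value, and average the histograms over bands and 100 noise samples.

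Use their shift and skew to predict which way the eyes move at these delays, and leave gaze angle to be measured.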